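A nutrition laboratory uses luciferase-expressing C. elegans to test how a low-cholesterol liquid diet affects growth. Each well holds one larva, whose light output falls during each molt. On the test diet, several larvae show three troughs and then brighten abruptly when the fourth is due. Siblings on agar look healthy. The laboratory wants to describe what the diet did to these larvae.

**1. Does the brightening establish death by vulval rupture?**

No. A rise replacing a trough can mark failure to shed the pharyngeal cuticle, and the larva may still be alive.

**2. Which animals should be examined?**

Recover those from the affected wells, plus normally dipping neighbors, and match them to their traces. Agar-grown siblings may lack the defect.

**3. What would settle the diagnosis?**

Under differential interference contrast, cuticle anchored at the mouth indicates failed shedding, whereas tissue escaping through the vulva indicates rupture. Looking is essential because this interpretation comes from one mutant genotype and may not extend to diets.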